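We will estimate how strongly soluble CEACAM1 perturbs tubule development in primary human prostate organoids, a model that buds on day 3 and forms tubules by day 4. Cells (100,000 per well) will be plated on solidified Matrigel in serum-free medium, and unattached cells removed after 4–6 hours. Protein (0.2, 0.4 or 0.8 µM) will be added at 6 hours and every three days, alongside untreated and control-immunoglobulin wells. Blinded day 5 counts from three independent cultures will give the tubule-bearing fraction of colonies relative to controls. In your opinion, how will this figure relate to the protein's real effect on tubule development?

The first thing to compare is the timing of exposure with the timing of development. Protein arrives at 6 hours, after unattached cells have been removed and more than two days before budding. It therefore cannot bias the initial attachment, and the second dose arrives around the time buds form.

Supply also looks comfortable. Even 0.2 µM is about 10^14 molecules per millilitre, whereas 100,000 cells with a generous million binding sites each offer about 10^11. That rough thousandfold excess leaves plenty of room for growth and uptake. The cells sit on top of the Matrigel, so access is direct, and equilibration with the gel should dilute the protein only modestly.

The remaining question is whether day 5 is so early that delay looks like inhibition. Controls form tubules by day 4, so you allow an extra day, about as long as the whole bud-to-tubule transition. A lag of a few hours would mostly have washed out. To lower the count substantially, the protein would have to delay development by about a day or more, which is itself a real perturbation of the kind you want to measure. A later count would be needed only to claim that the block is permanent.

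I would expect the tubule-bearing fraction, relative to the control-immunoglobulin wells, to be a fair estimate of the protein's real effect at each dose, with no substantial built-in bias in either direction. Run it as planned and report it as the effect on tubule formation by day 5.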